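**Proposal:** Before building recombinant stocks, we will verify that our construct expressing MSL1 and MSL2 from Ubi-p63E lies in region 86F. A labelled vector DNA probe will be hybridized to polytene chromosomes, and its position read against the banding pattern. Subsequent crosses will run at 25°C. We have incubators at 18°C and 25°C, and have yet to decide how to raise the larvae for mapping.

**Review:** A result obtained under one condition may end up being applied under another. That causes trouble when the condition alters protein dose and the answer depends on dose. Dose may well change here: in contrast to GAL4/UAS expression, this pair at 86Fb is more plentiful in females at 18°C than at 25°C, through an unidentified mechanism. Antibody staining of cool larvae could therefore overstate binding in warm ones.

Your probe, however, reports where a piece of DNA is integrated, and extra MSL protein cannot move the insertion. The position will hold at either temperature.

Use the customary conditions for large chromosomes. Raise uncrowded larvae on well-yeasted food at 18°C, dissect wandering third instars, and confirm the hybridizing band in several well-spread nuclei.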